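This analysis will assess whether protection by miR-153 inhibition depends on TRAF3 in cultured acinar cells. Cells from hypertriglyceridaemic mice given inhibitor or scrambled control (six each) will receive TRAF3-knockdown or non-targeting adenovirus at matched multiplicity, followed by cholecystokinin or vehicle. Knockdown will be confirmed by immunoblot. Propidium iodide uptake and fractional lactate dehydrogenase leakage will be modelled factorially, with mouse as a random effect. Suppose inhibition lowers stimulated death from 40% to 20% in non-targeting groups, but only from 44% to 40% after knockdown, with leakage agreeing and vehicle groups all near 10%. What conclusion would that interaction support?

The deciding comparison will be the size of the inhibitor's benefit with and without TRAF3 knockdown. Here, protection falls from 20 percentage points to 4, an interaction of 16 points, or roughly four fifths of the original benefit. This contrast will be reported with its confidence interval, with mice as the biological replicates.

Adenovirus can stress primary acinar cells, but every group receives it at the same multiplicity, so any general toxicity or sensitisation to cholecystokinin is shared. Vehicle death near 10% throughout argues against appreciable extra toxicity from the knockdown vector, and the full 20-point benefit is itself measured in infected cells. Infection therefore cannot reasonably explain why protection disappears only with knockdown.

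Nor does knockdown simply overwhelm the cultures. It raises stimulated death by just 4 points in cells from scrambled-control mice, compared with 20 in cells from inhibitor-treated mice, and 44% is well below complete killing. This is the pattern expected if miR-153 ordinarily holds TRAF3 low and inhibition protects by relieving that repression. Agreement with lactate dehydrogenase leakage makes a staining artefact unlikely.

With knockdown confirmed and the interaction statistically supported, we will conclude that protection by miR-153 inhibition against cholecystokinin-induced death depends largely on TRAF3 in these cultured acinar cells.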